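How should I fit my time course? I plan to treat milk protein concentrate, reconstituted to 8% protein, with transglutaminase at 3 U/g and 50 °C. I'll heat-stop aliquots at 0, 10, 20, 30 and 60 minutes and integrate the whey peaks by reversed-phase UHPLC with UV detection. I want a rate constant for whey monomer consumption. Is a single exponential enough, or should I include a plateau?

Either model assumes that one window of the separation contains only starting material while products accumulate in the same sample. Different molecules can migrate alike, and their sum is then attributed to the expected one. People studying reverse transcriptase meet this when they score its jumps to a new template by DNA length: jumps to another copy of the old template land in the same band and inflate the score.

Your whey windows could likewise collect cross-linked protein as time passes. That would flatten the decay, giving too small a rate constant or a false plateau.

In skim milk, transglutaminase can make reversed-phase whey peaks climb as the monomers are used up, probably because its products co-elute. I only suspect this for your concentrate and column, but a flat trace won't prove that whey is untouched. Run each time point, with matched enzyme-free controls and milk protein standards, on non-reducing SDS-PAGE using a 4–20% gel. Compare calibrated monomer densitometry with the peak areas. If the bands fall faster, fit the densitometry, and include a plateau only if those values show one.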